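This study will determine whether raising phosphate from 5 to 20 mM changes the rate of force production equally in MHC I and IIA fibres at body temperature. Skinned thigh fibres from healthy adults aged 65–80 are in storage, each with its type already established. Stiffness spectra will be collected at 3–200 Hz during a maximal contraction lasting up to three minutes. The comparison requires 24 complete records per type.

Both types will be tested at 37°C with equal allowances for loss, because assuming that most fast fibres fail ignores the apparent role of handling. Fibres will have glutaraldehyde-fixed ends, a first activation at 15°C and oscillations limited to 0.05% of length. We anticipate excluding about 5% for poor fits or tension losses exceeding 10%. Allowing 5–12%, 24/(1 − exclusion fraction) gives 26–28 fibres per type. Since this expectation has limited support, exclusions will be monitored by type. Any clear excess will prompt a handling review before cooling, which could alter the phosphate response.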